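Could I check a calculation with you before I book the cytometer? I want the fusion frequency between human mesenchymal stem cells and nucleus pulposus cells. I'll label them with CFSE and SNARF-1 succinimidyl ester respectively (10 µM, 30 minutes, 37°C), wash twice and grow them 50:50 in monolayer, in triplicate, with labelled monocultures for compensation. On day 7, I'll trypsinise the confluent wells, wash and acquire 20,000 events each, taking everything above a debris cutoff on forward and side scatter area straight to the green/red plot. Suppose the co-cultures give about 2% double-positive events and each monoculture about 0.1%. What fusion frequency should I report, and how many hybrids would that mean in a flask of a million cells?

Let's start with the arithmetic: 2% minus 0.1% gives 1.9%, or 19,000 per million. Now suppose that figure proves wrong despite clean monocultures. What could make a green and red event only when both populations are present?

One answer is a green cell stuck to a red one. We're trypsinising confluent, matrix-producing cells after a week together, then gating only on scatter area, which leaves pairs in. In a monoculture, a pair is green-green or red-red, so our controls can't reveal the problem. In a 50:50 mixture, about half of random pairs contain both colours, so we need only about 4% of events to be doublets to explain the whole signal. That is entirely plausible for this harvest.

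We could also get double positives through transfer of labelled vesicles or uptake of dead-cell fragments. This would usually give cells bright in one colour and dim in the other. It may contribute, especially as division dilutes the labels, but doublets are the more immediate problem.

So we shouldn't report a fusion frequency or 19,000 hybrids from this design. We have about 1.9% excess double-positive events, probably substantially aggregates, and true fusion could be far lower. Before booking, let's add filtration, EDTA in the buffer and singlet gating on height or width against area, checking that we aren't discarding large hybrids. We also need labelled cells grown separately and mixed at harvest, although this will underestimate pairs that adhered during culture. Then we sort and examine the remaining double positives, or use imaging cytometry, looking for both dyes throughout one cell boundary, typically with two nuclei. The double-positive fraction multiplied by the proportion confirmed gives our hybrid frequency, and multiplying that by a million gives the number per flask.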